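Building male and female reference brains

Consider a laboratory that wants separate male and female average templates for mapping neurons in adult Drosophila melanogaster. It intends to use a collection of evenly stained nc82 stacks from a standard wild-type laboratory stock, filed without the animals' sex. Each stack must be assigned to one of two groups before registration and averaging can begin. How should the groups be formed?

Every misplaced brain blends the other sex's anatomy into a template, so assignment deserves care. It can be done directly on the raw stacks, where an informed observer achieves essentially 100% accuracy.

The familiar choice would be to rank brains by the glomerulus DA1. This overlooks three regions with a stronger statistical signal of male enlargement, none of them a traditional compartment. They are the ring around the mushroom body peduncle, the arch above the central complex, and the lateral junction between them. Examine these first, followed by the pars intercerebralis at the dorsal midline. All four are visibly larger in males. DA1 serves as supporting evidence; how well it would sort the collection alone, compared with this procedure, remains untested.

A newcomer should study depth-matched slices from brains of known sex, then score blind about 20 identically prepared brains per sex from externally identified flies. Once the calls are all or nearly all correct, set aside damaged specimens, divide the collection by protocerebral appearance, and register and average each group separately.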